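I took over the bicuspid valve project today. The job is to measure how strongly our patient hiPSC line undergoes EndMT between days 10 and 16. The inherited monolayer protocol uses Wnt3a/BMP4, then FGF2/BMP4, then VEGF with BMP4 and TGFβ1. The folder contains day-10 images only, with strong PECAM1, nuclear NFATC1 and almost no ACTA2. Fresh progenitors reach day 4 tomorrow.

Nothing here shows that the controls last until day 16. BMP4 and TGFβ1 may already have started a transition that ACTA2 does not yet reveal. If the controls drift, I could wrongly call this line a weak responder.

I'll therefore specify tomorrow's cells with VEGF only. They go onto Matrigel at 100,000 cells/cm² in E6 plus 100 ng/mL VEGF-165, with one day of 10 µM Y27632. I'll feed every second day and check yield by flow on day 10. Controls then stay on the full VEGF dose, while induced wells get 100 ng/mL FGF2 and 50 ng/mL TGFβ1 instead.

I'll accept the run only after setting both day-16 arms beside day-10 samples. I need cobblestone controls with PECAM1, nuclear NFATC1 and no marked climb in COL1A1, POSTN, CDH2 or TWIST1. ACTA2 in about one control cell in seven would be unsurprising.

The recipe has only one line behind it, and labs differ on results and drift timing, so I'll also stain spare controls on days 12 and 14.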